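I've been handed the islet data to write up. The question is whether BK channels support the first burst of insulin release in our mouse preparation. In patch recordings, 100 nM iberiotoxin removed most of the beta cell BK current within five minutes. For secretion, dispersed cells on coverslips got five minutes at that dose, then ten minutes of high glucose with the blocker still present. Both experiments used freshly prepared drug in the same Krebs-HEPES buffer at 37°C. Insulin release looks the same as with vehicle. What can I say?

Before I interpret a null, I need to know that the channels were blocked during the assay. That becomes doubtful when a dose is chosen in recording saline and then used in culture medium, where a blocker can lose much of its effect within minutes, even without serum. In that situation I would incubate the drug in the medium and test it on clamped cells.

Here, though, the recordings and the secretion assay share one buffer and one temperature. The drug was fresh, the pretreatment was long enough, and everything was over in a quarter of an hour. The block we measured already describes the assay, so I'll keep 100 nM and analyze as usual.

I'll normalize released insulin to cell content, calculate the treated-to-vehicle ratio for each mouse, and report the average with its confidence interval. I'll also confirm that glucose stimulated the vehicle controls. If the interval excludes a meaningful decrease, I'll write that the result argues against iberiotoxin-sensitive current supporting early release under these conditions.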